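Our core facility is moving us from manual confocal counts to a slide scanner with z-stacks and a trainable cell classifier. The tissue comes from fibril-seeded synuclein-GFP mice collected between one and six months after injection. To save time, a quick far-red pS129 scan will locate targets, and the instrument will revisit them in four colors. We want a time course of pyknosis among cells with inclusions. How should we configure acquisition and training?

A targeted scanner produces data only where its preview finds something. In this tissue, GFP reveals the aggregates, while pS129 misses a small group that is often associated with shrunken, dying nuclei. A far-red preview would lose those cells before your classifier ever saw them.

Trigger acquisition on GFP, or sample tiles systematically. Have annotators label intense, compact or flame-shaped green bodies with far-red hidden, and supply unseeded transgenic tissue as examples of normal somatic and synaptic fluorescence. Give the inclusion detector only the GFP channel.

Next, link somatic inclusions to nuclei in 3D, making sure the nuclear size filter retains small, condensed ones. Record pyknosis and pS129 as separate attributes. The size of their association is uncertain, so inspect the negative objects and validate a sample with anti-GFP, ubiquitin and TUNEL staining.

Rotate GFAP, NeuN and Iba1 through the remaining channel. Plot each mouse's pyknotic fraction among GFP-defined hosts, overall and by pS129 status and cell type. Otherwise, accumulating long-lived astrocytes could look like declining toxicity to neurons.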